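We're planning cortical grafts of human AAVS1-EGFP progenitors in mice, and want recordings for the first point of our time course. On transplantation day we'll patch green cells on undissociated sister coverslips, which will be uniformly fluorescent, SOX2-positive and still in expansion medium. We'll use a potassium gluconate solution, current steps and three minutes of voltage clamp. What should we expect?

The usual fear is that harvesting enzymes will damage the cells' channels, but your coverslips won't be dissociated.

Choosing cells by a label also raises the question of whether a more capable group lies hidden outside it, making the population seem less active than it is. That can arise weeks after grafting, because progenitors may silence EGFP as they become neurons, even at AAVS1. Green cells may then give too low a picture of maturity and connectivity.

This requires cells to have differentiated and lost their signal. Yours are still progenitors and all of them glow, so choosing green excludes nobody.

Expect no sustained spike trains, at most small or abortive spikes, and essentially no synaptic currents. Patch the green cells as planned, and take that immature profile as a fair description of your starting culture.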